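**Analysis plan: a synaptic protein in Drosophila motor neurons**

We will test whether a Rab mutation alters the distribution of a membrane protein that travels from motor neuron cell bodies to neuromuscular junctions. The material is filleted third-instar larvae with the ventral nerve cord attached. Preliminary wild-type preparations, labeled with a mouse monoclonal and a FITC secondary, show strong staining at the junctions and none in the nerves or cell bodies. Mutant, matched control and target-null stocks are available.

The absence of signal in wild-type nerves and cell bodies determines our design. The protein must pass through both, so FITC detection is probably missing a sparse pool and could not register its loss. Because junctions may accumulate protein even when delivery is poor, that stain alone would favor a false negative.

**Detection.** Each genotype will be divided between FITC staining and tyramide amplification. Following the primary, amplified fillets will receive five washes of 30 minutes (PBS, 0.01% Tween-20), a 20-minute postfix (4% paraformaldehyde), a rinse and a second block. Biotinylated anti-mouse (1:250) will be applied overnight at 4°C and washed out in the same way. Avidin and biotinylated peroxidase (each 1:100, azide-free block) will be complexed for 20 minutes and applied for 25. After at least four 5-minute washes, fillets will spend 20 minutes in fluorescent tyramide (1:50, prewarmed amplification buffer). Cold 0.1 M Tris, pH 7.5, with 0.15 M NaCl and 0.1% Tween-20 will serve for stopping and repeated washing. We will mount in antifade and acquire confocal sections of approximately 0.8 µm through each compartment's full depth.

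**Criterion for proceeding.** Wild-type transit signal must clearly exceed background before the reaction plateaus. A pilot will set antibody dilution and development time, which will then be identical across genotypes. It will also compare both stains, because existing support is qualitative and comes from another organism. Any compartment still blank in wild type will be reported as uninformative about loss.

**Specificity.** Cytoplasmic signal must decline in target-null larvae. Fillets without primary will reveal secondary binding and endogenous biotin or peroxidase.

**Outcomes.** Cell bodies and nerves will each be scored from amplified preparations, and junctions from FITC preparations, with the larva as the replicate. Amplified results will be expressed as higher, similar or lower, since the chemistry is nonlinear. We will not count transport puncta.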